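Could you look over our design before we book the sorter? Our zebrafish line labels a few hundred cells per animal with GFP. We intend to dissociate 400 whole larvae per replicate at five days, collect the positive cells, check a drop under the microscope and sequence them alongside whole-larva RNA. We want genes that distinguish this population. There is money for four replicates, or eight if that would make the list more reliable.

Spend first on a pilot. At five days the pancreas makes enormous amounts of a few transcripts, so a handful of its cells in your tube can outrank your markers. They may glow enough to pass both gate and microscope, and extra replicates would simply reproduce them.

1. Put nontransgenic siblings through the identical gate and divide their positive rate by the transgenic rate. This estimates the autofluorescent fraction. Tighten the gate if even a few percent qualify.
2. Inspect transgenic viscera for dim GFP, and compare pilot and reference RNA by qPCR for trypsin, elastase and chymotrypsinogen. If these are enriched, cut away the viscera or require a second label. These precautions rest on reasoning, so repeat the assay to see whether they helped.
3. After sequencing, assign leading genes to organs. Flag any single-organ block and whatever covaries with it.
4. Search at least as deep as your known, tissue-restricted markers, even well past the first hundred genes.
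5. Accept a marker only after in situ hybridization in intact animals places it in your cells.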